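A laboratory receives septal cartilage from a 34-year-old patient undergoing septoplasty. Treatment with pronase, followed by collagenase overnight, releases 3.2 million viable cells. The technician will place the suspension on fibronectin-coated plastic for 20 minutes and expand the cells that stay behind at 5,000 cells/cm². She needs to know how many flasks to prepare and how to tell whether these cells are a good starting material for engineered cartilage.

Prepare for about half the digest to attach. Borrowing the articular attachment rate of 10% would underestimate the need about fivefold, and using a progenitor frequency of 1% would do so about fiftyfold. Fibronectin binding is not confined to progenitors, and staining for the receptor subunit CD49e does not forecast it.

1. Multiply viable input by 0.55, allowing 0.35–0.70 for donor variation. Here the estimate is 1.76 million cells, with a range of 1.12–2.24 million.
2. Divide by seeding density and order for the upper end. The area could reach 448 cm², or six T75 flasks, before controls are added.
3. Pool the supernatant and washes, count them, and subtract from the input. Cells lost in handling will appear to have attached, so confirm the answer with microscope counts.
4. Culture the unattached cells and an unsorted aliquot reserved beforehand. Compare all three populations at the same passage.
5. Stain for surface markers before and after culture. Most cells become positive for CD44 and CD90 by first passage regardless of selection, so positivity does not prove enrichment. Test bone, fat and cartilage differentiation in parallel, since it is unsettled whether unattached cells can form all three.
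6. Judge benefit by three-dimensional matrix production, such as glycosaminoglycan content and staining after 21 days in alginate. Attached cells have shown no advantage over unsorted cells in matrix or overall growth. Measure type I and II collagen RNA too, because findings on collagen conflict.

The unsorted digest is a reasonable default for cartilage engineering. Work that requires progenitors calls for low-density cloning and a test of sustained proliferation.

The evidence is thin enough to hide a modest benefit, and results vary between laboratories. Repeat the comparison across several donors, and adjust the yield estimate to your own digestion, coating and washing conditions.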